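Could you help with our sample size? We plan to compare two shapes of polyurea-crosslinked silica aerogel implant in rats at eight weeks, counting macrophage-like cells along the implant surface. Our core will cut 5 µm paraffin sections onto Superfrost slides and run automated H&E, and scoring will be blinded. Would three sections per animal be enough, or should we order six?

Before choosing a number, consider that everything you count must stay attached through repeated changes of solution. When attachment is marginal, those changes remove part of the sample, and every replicate can err the same way. Cultured intestinal glands can detach in magnesium-free washes, probably because their adhesion needs magnesium, and the hormone signal falls as a result.

Your implant slice could likewise depart with its surface cells. Both shapes would look better tolerated than they are, and six sections would simply repeat the bias.

This aerogel cuts successfully but readily comes off Superfrost early in staining, as it does from silane and poly-L-lysine. Ask explicitly for egg albumin-coated glass, which retains it through H&E and coverslipping. There are no dependable retention rates, so run a pilot on your stainer, inspecting before dewaxing and after coverslipping. Use the variation among intact sections to choose the number per animal, and order spares according to the fraction lost.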